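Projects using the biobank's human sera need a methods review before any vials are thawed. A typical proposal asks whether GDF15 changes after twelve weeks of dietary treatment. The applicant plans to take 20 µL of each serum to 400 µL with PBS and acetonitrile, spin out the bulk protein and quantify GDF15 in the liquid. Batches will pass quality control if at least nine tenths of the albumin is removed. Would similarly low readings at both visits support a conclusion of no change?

1. Replace PBS with water as the starting diluent. In twentyfold diluted serum, water and 60–65% acetonitrile remove most abundant protein and leave small, scarce markers largely soluble as a group. With PBS they drop out at lower percentages, so two low readings could hide a real change.
2. Use 20 µL serum, 140 µL water and 240 µL acetonitrile, because a milder 50% leaves more abundant protein. Hold at 20 °C for an hour, then centrifuge at 12,000 × g for 10 minutes.
3. Run pooled serum spiked with intact GDF15 through this recipe, alongside versions using PBS and 140 mM NaCl. Each target needs its own recovery figure, and the NaCl tube helps show whether salt contributes to any loss.
4. Dissolve dried pellets and supernatants in a common buffer and measure GDF15 and albumin in each. An albumin criterion alone can pass a batch that has lost its analyte.
5. Release the vials once recovery is adequate and repeatable. Approve PBS only if it performs as well as water on both measurements.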